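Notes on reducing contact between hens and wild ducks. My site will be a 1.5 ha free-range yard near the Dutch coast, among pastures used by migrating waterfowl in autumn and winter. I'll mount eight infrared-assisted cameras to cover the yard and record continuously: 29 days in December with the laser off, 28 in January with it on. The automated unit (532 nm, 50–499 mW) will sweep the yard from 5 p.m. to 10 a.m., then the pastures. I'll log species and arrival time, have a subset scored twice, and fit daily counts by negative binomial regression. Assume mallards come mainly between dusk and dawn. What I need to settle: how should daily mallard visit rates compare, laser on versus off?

Think of a mallard leaving its daytime water around dusk to feed. In December it finds a dark, quiet yard and settles. In January its dark-adapted eyes meet a bright green spot moving across the ground towards it, at the time when the beam has most contrast. It will probably flush or decline to land, and if it circles back later, the sweep is still running. By 10 a.m., when the laser moves to the pastures, it has normally left to roost.

Could it slip in before 5 p.m.? Dutch sunset moves from roughly 4:40 to 5:25 p.m. during January, with darkness following over half an hour later. That leaves a short unprotected twilight early in the month. A large share of arrivals would have to fall in that window to cancel the effect, which is unlikely, and your arrival times will show it.

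Could it learn that the beam is harmless? Some birds might, but a moving light keeps interrupting feeding, and the surrounding pastures are undisturbed at night. With such an easy alternative, substantial habituation within four weeks seems unlikely.

The duck also experiences different weather in the two months, and frost or flooding can change where it feeds. That makes the exact effect size less certain, since treatment and month coincide. However, mallards are plentiful near the Dutch coast in both months, so ordinary seasonal change is unlikely to mimic or hide a steep fall. Just note any prolonged freeze.

You should expect far fewer mallard visits per day with the laser on, probably with many days at zero and a rate ratio well below one. My rough expectation is a reduction of 80% or more, with the remaining visits mostly brief, before switch-on or in corners the beam misses.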